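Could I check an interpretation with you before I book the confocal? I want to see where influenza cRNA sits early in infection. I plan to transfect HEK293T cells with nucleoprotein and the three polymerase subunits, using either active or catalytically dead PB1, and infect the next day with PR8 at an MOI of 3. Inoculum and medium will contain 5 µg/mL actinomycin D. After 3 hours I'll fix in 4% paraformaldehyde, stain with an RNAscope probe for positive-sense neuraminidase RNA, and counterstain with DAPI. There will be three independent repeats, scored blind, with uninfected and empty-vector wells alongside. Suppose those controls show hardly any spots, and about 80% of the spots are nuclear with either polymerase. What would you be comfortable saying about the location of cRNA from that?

Let's start with what the probe sees. Both cRNA and viral mRNA are positive-sense, so the biology has to tell them apart. Actinomycin D at 5 µg/mL should shut down the host transcription that supplies capped primers, but could leftover mRNA or nonspecific binding explain our spots? Either would have to provide a large share of the signal, and both should appear in infected empty-vector wells, where the incoming polymerase is just as able to transcribe. Those wells are nearly blank. Dead polymerase cannot make extra mRNA, but it can protect cRNA made by the incoming polymerase, so spots that depend on it are very probably cRNA.

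Next, we should remember that RNAscope was developed largely on cellular mRNA in fixed tissue, and it relies on probes reaching the target. Our target is coated in nucleoprotein and crosslinked. However, the usual protease step helps expose it, nucleoprotein leaves many bases accessible, and only some probe pairs need to bind. We may undercount, but to overturn a four-to-one nuclear majority, we would need to detect cytoplasmic molecules at least four times less efficiently. Nothing here suggests that, and nuclear access is usually the harder problem.

Finally, HEK293T cells have large nuclei and little cytoplasm, so a flattened image could place overlying spots inside the nucleus. Scoring optical sections against DAPI largely removes that concern.

We can therefore comfortably say that detectable NA-segment cRNA is predominantly nuclear at 3 hours, under actinomycin D with polymerase and nucleoprotein supplied in advance. The dead PB1 result shows that this also holds for first-round cRNA made by incoming polymerase, without amplification. We wouldn't take the remaining 20% as proof of export, or assume the same proportion in an untreated infection. Go ahead and book the confocal, and collect z-stacks.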